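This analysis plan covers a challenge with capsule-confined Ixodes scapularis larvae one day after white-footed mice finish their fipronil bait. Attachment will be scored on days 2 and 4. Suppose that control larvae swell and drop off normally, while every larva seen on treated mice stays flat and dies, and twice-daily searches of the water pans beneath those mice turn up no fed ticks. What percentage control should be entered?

The customary calculation takes day 2 minus day 4 attachment as the number fed, and it flatters the bait when protection is partial, because it disproportionately misses survivors on treated mice. Efficacy must then come from recovered replete larvae.

Here there is no sign of survivors to miss. The controls feed normally, and the treated mice produce neither engorging nor replete larvae, as expected a day after baiting. Under these conditions, attachment counts and recovery give the same answer. Keep the customary analysis for this challenge and enter 100% control.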